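An estimate can pass every internal test and still depend heavily on how it was obtained, because those tests all inherit the same starting choices.

In faint images of the retina, for instance, the measured duration of fluorescence lengthens when photons are pooled by cell instead of by pixel neighbourhood. Sparse counts may underrepresent the slowest emission, but goodness of fit flags neither version.

Similarly, when hearing researchers match network layers to brain regions, separate groups of listeners can agree on the best layer while two comparison metrics disagree. Only one metric can discount features that the brain lacks, and adding listeners leaves that difference intact.

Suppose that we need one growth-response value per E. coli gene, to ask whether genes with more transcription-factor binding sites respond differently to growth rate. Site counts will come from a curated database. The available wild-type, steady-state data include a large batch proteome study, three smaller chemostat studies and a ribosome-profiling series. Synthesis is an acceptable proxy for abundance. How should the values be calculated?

Selecting a study corresponds to selecting a pooling rule or metric, and its regression errors are merely another internal test. Even the large study will give many slopes whose signs differ elsewhere, probably owing to its own errors and environments. An association with binding sites could then be obscured or even reversed.

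The imaging methods are best kept apart and compared. Here the target is an average across environments, so the estimates should be combined. Keep every dataset spanning at least twofold in growth rate, and convert to copy fractions. Regress ln(fraction) on growth rate within each, using at least three conditions. For genes present in most datasets, average the slopes with weights of 1/SE², where SE is the standard error. Then draw about 100 subsets of conditions at each of several sizes, rebuild the values, and check whether their correlation with site count has stopped strengthening.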